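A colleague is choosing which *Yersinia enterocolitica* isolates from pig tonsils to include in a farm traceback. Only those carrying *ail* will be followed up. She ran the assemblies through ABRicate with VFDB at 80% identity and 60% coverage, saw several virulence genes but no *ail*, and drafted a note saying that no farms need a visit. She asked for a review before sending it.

First run a known *ail*-positive *Y. enterocolitica* genome with identical settings. If it gives no hit, her negatives cannot rule out any farm. This screen can miss *ail* in every carrier of the species, probably because the database's reference is too divergent. It can still find other virulence genes and *Y. pseudotuberculosis ail*, so neither offers reassurance. She should then annotate the assemblies with Bakta, align candidates to *Y. enterocolitica ail* to exclude relatives such as OmpX, and choose farms from the confirmed calls. Until then, carriage is undetermined.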